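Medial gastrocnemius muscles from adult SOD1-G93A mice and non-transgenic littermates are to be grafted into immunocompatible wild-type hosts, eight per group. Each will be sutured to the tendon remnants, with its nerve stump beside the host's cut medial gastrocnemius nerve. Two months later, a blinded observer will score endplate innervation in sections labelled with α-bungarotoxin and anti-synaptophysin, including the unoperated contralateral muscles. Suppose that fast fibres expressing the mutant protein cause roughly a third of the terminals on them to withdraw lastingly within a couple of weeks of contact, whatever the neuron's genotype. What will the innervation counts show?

Let's follow the fibres first. Grafting cuts their blood supply, so most die, and we must ask whether their replacements are still mutant and fast. They arise mainly from donor satellite cells, so they keep the transgene. They pass through developmental myosins, but with the predominantly fast medial gastrocnemius nerve, most should become fast again. Only extensive host replacement or slow conversion would erase the effect, and neither is likely.

Next we follow the terminals. Host axons should arrive in roughly two to four weeks, leaving time for maturation and a fortnight's withdrawal before sampling. Could vacated sites disappear from our count? Receptor clusters persist for weeks after denervation, so most should remain bungarotoxin-positive and synaptophysin-negative. Sprouting could refill them, but we have stipulated lasting withdrawal. Sites that were never reinnervated will lower the counts in both graft groups.

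We should therefore see clearly poorer innervation in mutant grafts, at roughly two-thirds to three-quarters of the control graft value, allowing for some slow or immature fibres. If control grafts reach 85% occupancy, for example, mutant grafts should show about 55–65%. The contralateral muscles should be almost fully innervated in both groups, and the comparison between grafts will reveal the muscle-driven loss.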